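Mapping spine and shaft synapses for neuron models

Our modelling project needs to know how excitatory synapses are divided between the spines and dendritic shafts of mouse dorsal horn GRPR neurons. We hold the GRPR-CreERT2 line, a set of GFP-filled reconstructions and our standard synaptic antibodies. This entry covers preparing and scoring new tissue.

1. Label synapses with Cre-dependent PSD95-tagRFP. Homer immunostaining barely detects many synapses on these cells, despite bright neighbouring puncta and normal Homer1 mRNA, so innervated spines would be modelled as empty.
2. Co-inject AAV9-hSyn-flex-PSD95-tagRFP (5 × 10⁹ genome copies) and AAV8-CAG-flex-GFP (2.6 × 10⁸) in 300 nl into the lumbar dorsal horn. The fill distinguishes spines from shafts.
3. Give tamoxifen four to five days later to activate Cre. Perfuse with 4% formaldehyde around day 18, allowing time for expression.
4. Stain for GFP and glutamatergic boutons, keeping red free for tagRFP. Use a 63×/1.4 objective and 0.3–0.5 µm steps to resolve puncta.
5. Score only doubly labelled dendrites, because some cells receive one vector. Divide spine puncta by all puncta to obtain the spine share.
6. Confirm that most spines contain tagRFP, since complete labelling is unproven.
7. Check that puncta face boutons and compare spine density with fill-only controls, because extra PSD95 can alter synapse size and number.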